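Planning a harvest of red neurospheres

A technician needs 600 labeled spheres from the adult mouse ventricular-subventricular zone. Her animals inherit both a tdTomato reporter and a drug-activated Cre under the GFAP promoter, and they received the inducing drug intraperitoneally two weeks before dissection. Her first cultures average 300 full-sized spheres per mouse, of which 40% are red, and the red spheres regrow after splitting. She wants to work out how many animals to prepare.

A sphere inherits its founder's label, so the labeled fraction, p, depends on whether Cre reaches founders. Electroporation from the adult ventricle reaches mostly ependymal-layer cells, driving p toward zero and making scaling futile. Here Cre is inherited and induced systemically, so that restriction is absent and ordinary proportion applies.

One mouse yielding S spheres supplies p × S labeled ones. Therefore, M mice supply M × p × S, and a target of T requires M = T/(p × S). Substituting gives 600/(0.40 × 300) = 5. She should prepare five mice with her existing procedure.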